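When is a second opinion really the first one repeated? Cell biologists time protein transport by freeing a glowing cargo from a molecular anchor. After long starvation it can run late while other assays look normal, possibly because release is slow. More cargoes on that anchor cannot settle the matter.

Mycologists can find that two drugs against one enzyme barely trouble a fungus that suffers badly without the enzyme's gene. Perhaps both are kept out or pumped away. In either field, the confirming test is exposed to the original's weakness.

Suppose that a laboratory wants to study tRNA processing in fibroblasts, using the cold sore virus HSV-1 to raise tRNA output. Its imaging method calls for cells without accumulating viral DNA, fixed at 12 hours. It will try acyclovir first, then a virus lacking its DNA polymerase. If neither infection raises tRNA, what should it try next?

The fallback works through the same machinery as the first choice, so whatever defeats one is likely to defeat both. The polymerase is this experiment's anchor. Stop it, and there are fewer genomes to transcribe and far less viral RNA. The laboratory might abandon a workable project, believing that the response needs genome copying. Unlike the mycologists, it gains no independence by deleting the drug's target.

Polymerase blocks remove this response even though copying is dispensable, possibly because the cell responds to the quantity of viral RNA. The next thing to try is an existing mutant lacking the regulator ICP4, which cannot replicate, overproduces its earliest transcripts and does raise tRNA. The laboratory should verify by quantitative PCR that genomes stay level, and compare viral RNA across all infections against a known dose of added reference RNA.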